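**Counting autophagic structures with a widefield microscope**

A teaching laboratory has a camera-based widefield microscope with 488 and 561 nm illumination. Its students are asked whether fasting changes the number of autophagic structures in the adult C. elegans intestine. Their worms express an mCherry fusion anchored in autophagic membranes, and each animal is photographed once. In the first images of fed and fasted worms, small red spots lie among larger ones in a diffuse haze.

Most people would first set a brightness threshold and count the spots in living animals. Gut granules fluoresce too, however, so they enter the count, and their out-of-focus light buries faint structures. A threshold cannot reliably separate the two.

It is better to remove that light with heat. Plain water at 95°C almost erases granule emission at both wavelengths, yet tags held in autophagic membranes usually persist where they were.

Wash the adults in S medium, omitting anesthetic, and add roughly 1 ml of the hot water to the drained worms. Use the briefest exposure that works, exploring a few seconds to a minute. Cool at once and mount from S medium.

Because the method is only lightly tested, photograph live and heated siblings identically for both diets. Untagged animals should lose their spots, while tagged animals should keep their pattern and brightness in areas without granules.

The treatment rounds the lumen and is unsuitable for soluble, peripheral membrane, mitochondrial or nuclear interior reporters.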